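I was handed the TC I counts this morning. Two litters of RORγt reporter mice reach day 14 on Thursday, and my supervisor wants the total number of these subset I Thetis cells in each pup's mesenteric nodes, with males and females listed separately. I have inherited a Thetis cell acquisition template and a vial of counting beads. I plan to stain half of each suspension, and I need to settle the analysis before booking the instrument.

The standard template begins with RORγt+ MHCII+ cells, and that would cost me close to half my TC I, because their RORγt is often too low to register. I wondered about borrowing RORγt-Cre fate-mapping mice, but most of the overlooked cells would be unmarked there as well.

I will therefore delete the reporter gate. My path will run through live singlets, CD45+, lineage-negative, CXCR6−, MHCII-high and finally NCAM1+, and everything arriving there counts. That means preparing a fluorescence-minus-one tube for NCAM1. Since I am staining half, each total will be events × (beads added ÷ beads acquired) ÷ 0.5.

I also need a pup without the reporter, so that I can set a threshold and list the positive and negative shares for each animal. I expect a little over half to be positive. If I see nearly all positive, I have probably left the old gate in somewhere.

That expectation comes from just one reporter, and ours may differ. I can stain spare cells for AIRE, and sort the negatives for sequencing if I remain doubtful.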